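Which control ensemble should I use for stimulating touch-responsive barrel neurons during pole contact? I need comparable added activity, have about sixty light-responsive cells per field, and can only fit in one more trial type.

Use an equal number of light-responsive but touch-unresponsive cells, stimulated at the same moment during pole contact. This tests whether the cells' identity matters beyond simply adding activity.

With sixty candidates, aim for 15 to 20 per ensemble if you have enough touch cells, matched for reliability, depth and spatial spread. Avoid controls immediately beside touch cells.

Match amplitude during contact, using stimulation plus touch minus touch alone. In layer 2/3, well-driven cells tend to sum their touch and light responses while touch-evoked inhibition suppresses unresponsive cells, so controls matched on light alone will probably add less. Measure your gap in a short pilot, adjust control membership or power, then fix both.

If too few cells are clearly unresponsive, take the most weakly touch-driven ones. A random ensemble is better only if your question is whether touch cells outperform a typical sample.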